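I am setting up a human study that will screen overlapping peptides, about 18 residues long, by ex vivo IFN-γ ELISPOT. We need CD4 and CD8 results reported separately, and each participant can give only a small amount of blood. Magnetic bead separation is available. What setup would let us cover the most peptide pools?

Perform one anti-CD8 Dynabead separation and use both products. CD8 cells left on the beads produce about as many spots as CD4-depleted PBMCs, with no presenting cells added. The customary pair of depletions therefore consumes twice the blood you need.

Rock the PBMCs with five to ten beads per expected CD8 cell for 20 minutes at 4°C. Separate magnetically, clear the unbound fraction again, and wash the bound fraction twice. For N starting PBMCs, suspend each fraction in N/(5 million) ml of medium and use 100 µl per well.

Stimulate for 24 hours, using 3.3 µg/ml per peptide for the bound CD8 cells and 0.33 µg/ml for the unbound CD4 fraction. CD8 responses can vanish at the lower concentration. CD4 counts may shrink to about a third at the higher one, and likewise if you select CD4 cells onto beads.

This advice has a narrow evidence base, especially for CD4 losses and weak responses. In known responders, titrate both fractions with matched DMSO and check bound CD8 cells against conventional depletion.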